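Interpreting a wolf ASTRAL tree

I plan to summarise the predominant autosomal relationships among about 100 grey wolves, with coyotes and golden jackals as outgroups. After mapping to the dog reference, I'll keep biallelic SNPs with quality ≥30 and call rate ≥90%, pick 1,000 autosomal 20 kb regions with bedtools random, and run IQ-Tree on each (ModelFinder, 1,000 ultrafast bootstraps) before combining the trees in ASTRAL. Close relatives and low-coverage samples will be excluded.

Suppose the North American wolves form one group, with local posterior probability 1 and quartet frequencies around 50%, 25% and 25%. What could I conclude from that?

ASTRAL finds the tree that agrees with the most four-taxon subtrees in your regional trees. Quartet frequencies describe how often the three possible arrangements around a branch occur, while the local posterior measures confidence in the chosen arrangement under the coalescent model. With 1,000 largely independent regions, 50% against 25% and 25% is far beyond sampling noise, so a posterior of 1 is compatible with substantial discordance.

Regions of low and high recombination can retain different histories, particularly after gene flow. For that to mislead you, your sample would have to be badly skewed towards one kind. A thousand randomly placed windows will represent them roughly in proportion to their share of the callable autosomes, which is what you want to summarise. Sampling error on each frequency is roughly one or two percentage points, against a lead of 25.

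You can conclude that the predominant autosomal signal strongly supports your sampled North American wolves forming a group relative to the other samples. The equal minor frequencies are what incomplete lineage sorting predicts, with some contribution from error in the regional trees, and imply a short branch of roughly 0.3 coalescent units. They show no sign of asymmetric gene flow around that branch, although they do not exclude admixture. Report the grouping as well supported, with about half of the relevant quartets agreeing. That does not mean half of the regional trees contain the entire clade.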